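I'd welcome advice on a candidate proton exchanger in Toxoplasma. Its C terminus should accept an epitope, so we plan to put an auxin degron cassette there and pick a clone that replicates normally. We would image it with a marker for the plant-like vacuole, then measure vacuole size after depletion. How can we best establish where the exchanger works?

Add a knock-in bearing only a small epitope. Image it with your untreated degron clone at equivalent stages, including your marker and long exposures. One putative Toxoplasma transporter tolerates small tags yet appears misplaced with a degron at the same end, while replicating normally. How often and why remain open.

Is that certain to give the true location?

No. Both tags could mislead, so try another tag position if doubt persists. If the lines differ, provisionally follow the small epitope, and use the degron for depletion after rescue and independent knockdown validate it.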